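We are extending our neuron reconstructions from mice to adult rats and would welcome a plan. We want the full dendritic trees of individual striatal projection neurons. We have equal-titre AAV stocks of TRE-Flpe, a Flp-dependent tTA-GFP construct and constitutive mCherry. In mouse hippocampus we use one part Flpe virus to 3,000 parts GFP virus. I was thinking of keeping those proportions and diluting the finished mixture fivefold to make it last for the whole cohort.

Run a driver titration first, and skip the fivefold dilution. Infection produces GFP only if leaky Flpe recombines the amplifier and triggers tTA feedback. This falls nonlinearly with genomes per cell and varies greatly with cell type. Even within mice, PHP.eB starting ratios run from 1:10,000–1:1,000 in CA1 through 1:300 in cortex to about 1:30 in Purkinje cells. These do not establish a value for rat striatum, so search widely.

Make each mixture from 3 µl of undiluted amplifier, 1 µl of twofold-diluted mCherry and 1 µl of driver. Use the driver undiluted and diluted 10-, 100- and 1,000-fold, giving driver:amplifier ratios of 1:3, 1:30, 1:300 and 1:3,000.

Inject about 250 nl locally, with replicates, and examine native fluorescence after three weeks. Score green cells among red projection neurons. Strong red with scarce green means that more driver is needed, whereas weak red suggests a delivery or tropism problem. Refine around the ratio that separates arbors just off the injection centre. If even driver-rich mixtures fail, try another serotype.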